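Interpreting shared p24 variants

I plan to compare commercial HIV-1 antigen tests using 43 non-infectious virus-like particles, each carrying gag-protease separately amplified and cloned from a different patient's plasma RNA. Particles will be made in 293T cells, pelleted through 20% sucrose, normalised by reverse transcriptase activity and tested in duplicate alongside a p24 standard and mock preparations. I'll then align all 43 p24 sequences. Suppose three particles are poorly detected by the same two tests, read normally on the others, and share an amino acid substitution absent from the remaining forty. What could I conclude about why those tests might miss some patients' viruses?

Normal readings on the other tests show that the three preparations contain adequate p24, so the weak signals point to poor recognition by those two kits. Could the substitution be a cloning artefact? Reverse transcription and PCR can introduce an occasional change into any one clone, but these were amplified separately from different patients. The same error arising three times among roughly 230 codons, in exactly the particles that share a detection defect, is very unlikely. You can treat it as a natural variant.

A single substitution can weaken the binding of a monoclonal antibody, and two kits may use the same or overlapping epitopes. Related viruses can also share other changes, so establishing causation would mean reverting the residue in a poorly detected particle and introducing it into a well-detected one.

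You could conclude that the two tests probably under-detect a naturally occurring p24 variant because the substitution disrupts a capture or detection epitope. Patients carrying it could be missed by those tests' antigen detection, especially at low p24 concentrations.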